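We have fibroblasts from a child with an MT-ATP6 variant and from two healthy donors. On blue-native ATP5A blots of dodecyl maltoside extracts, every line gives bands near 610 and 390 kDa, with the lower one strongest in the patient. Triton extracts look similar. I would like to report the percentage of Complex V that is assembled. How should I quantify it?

Repeat the separation by high-resolution clear-native PAGE before reporting a percentage. Coomassie G-250 can break F1 away from Fo, and the 390 kDa band in your healthy donors is a warning, since they should have almost none. The Triton run also contained dye, so it cannot rule this out. Your patient's enzyme could be poorly assembled, more easily split by dye, or both, and no established correction separates these.

Prepare fresh extracts at a matched detergent-to-protein ratio, adding glycerol and Ponceau S for loading. Exclude Coomassie throughout. Separate 5–10 µg at 4°C on a 3–12% gel, using a cathode buffer of 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% dodecyl maltoside. Stop with the front still on the gel.

Report the 610 kDa signal as a semi-quantitative percentage of all ATP5A in the lane, and confirm that this band contains ATP8. The artefact is known only qualitatively, so run one extract on both systems. F1 that persists in the patient without dye supports a real defect.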